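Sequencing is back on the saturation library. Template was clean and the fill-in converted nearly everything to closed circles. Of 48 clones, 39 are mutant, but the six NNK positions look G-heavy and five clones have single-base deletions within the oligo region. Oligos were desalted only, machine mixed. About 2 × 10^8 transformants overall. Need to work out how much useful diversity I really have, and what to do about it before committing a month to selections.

I have roughly 10^8 useful clones, enough to select from. Assuming the five deletions are among the mutants, 34/48 leaves 1.4 × 10^8, or 1.2 × 10^8 without amber stops. Unbiased, that covers about 60% of the 6.4 × 10^7 possible proteins, and G bias lowers this. Machine mixing probably explains the bias, and synthesis errors the deletions.

1. I'll count bases at the N positions only, since K should be half G. Around 30 to 35% G is tolerable.
2. If G exceeds about 40%, or I need near-complete coverage, I'll rebuild with hand-mixed, PAGE-purified oligos, aiming for 10^9 transformants.
3. Otherwise I'll start selections, saving naive library for sequencing so that abundant Gly, Val and Ala aren't mistaken for enrichment. Re-randomising the best hits can recover missed combinations.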